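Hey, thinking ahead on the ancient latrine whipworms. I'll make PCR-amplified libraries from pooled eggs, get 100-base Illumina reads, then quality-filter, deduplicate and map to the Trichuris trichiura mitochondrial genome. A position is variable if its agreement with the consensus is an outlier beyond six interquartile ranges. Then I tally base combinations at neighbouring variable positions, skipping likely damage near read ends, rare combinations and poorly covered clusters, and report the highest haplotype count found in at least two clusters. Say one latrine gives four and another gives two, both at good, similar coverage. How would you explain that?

Whipworm mitochondria are inherited maternally, so each egg normally carries its mother's haplotype, and a pool of eggs represents the females that shed into that deposit. When neighbouring variable positions fall within one read, their bases come from the same molecule. Each well-supported combination therefore marks a distinct mitochondrial lineage. Different lineages can look identical over such a short stretch, which makes your highest count a minimum.

The thing I'd wonder about with old, amplified DNA is whether damage or copying errors could turn two combinations into four. Deamination is concentrated at the read ends you skip, deduplication stops one altered molecule from being counted many times, and scattered polymerase or sequencing errors should fall among the rare combinations you discard. To inflate the result, false combinations would have to recur in independent molecules at appreciable frequency, and do so in two separate clusters. That is unlikely with your filters. Good, similar coverage also means that both latrines had a comparable chance of revealing their lineages.

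I'd take the difference as real, then. The first latrine's eggs came from at least four maternal lineages, and so at least four female worms, while the second's came from at least two. The first has more mitochondrial diversity at the frequencies you can detect. It may have served more infected people, accumulated over a longer period, or received worms acquired from more varied sources. The second could reflect a small group passing around closely related worms, or a sample dominated by a few prolific females.

The counts alone won't choose among those histories or give you the number of hosts, since one person can carry several lineages and many people can share one. I'd report a minimum of four versus two maternal haplotypes, and use the archaeological context to judge why they differ.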